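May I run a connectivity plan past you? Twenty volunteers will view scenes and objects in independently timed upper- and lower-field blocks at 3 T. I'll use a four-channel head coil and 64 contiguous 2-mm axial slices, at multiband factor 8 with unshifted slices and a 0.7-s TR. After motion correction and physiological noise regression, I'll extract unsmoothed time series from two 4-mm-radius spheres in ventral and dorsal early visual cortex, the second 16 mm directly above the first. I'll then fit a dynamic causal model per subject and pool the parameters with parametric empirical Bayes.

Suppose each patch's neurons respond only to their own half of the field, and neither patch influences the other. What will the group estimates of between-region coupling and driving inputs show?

Each sphere's time series contains whatever signal the reconstruction assigns to that location, including any from simultaneously excited slices. With 64 slices at multiband factor 8, those slices lie eight positions apart, which is 16 mm. Without an in-plane shift, voxels directly above one another are superimposed. The two spheres therefore alias onto each other voxel for voxel.

Separating them depends on differences in coil sensitivity. Four channels cannot uniquely resolve eight superimposed slices, and their broad sensitivity profiles differ little over 16 mm. A regularised reconstruction can still produce images, but they will be noisy, with neighbouring aliased slices heavily mixed. Leakage is likely to be a substantial fraction of the true response, and since the true cross-response is zero, even a modest fraction would matter. Motion correction, physiological regression and omitting smoothing do not remove it.

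With no neural interaction at all, the ventral sphere will thus show its own upper-field response plus a copy of the dorsal lower-field response, and vice versa. Independent block timing makes these copies easier to detect. A standard dynamic causal model has no term for mixing between measurements, so it must explain them through connections or inputs. The geometry is the same in every volunteer, so parametric empirical Bayes will strengthen confidence in the bias.

The group estimates will most likely show spurious cross-talk. If each stimulus may drive only its own patch, this should appear as positive coupling in both directions. If crossed inputs are allowed, both stimuli will appear to drive both patches, absorbing much of the instantaneous leakage, with the correct inputs weakened and any remaining coupling unreliable. The remedy is to use a 32-channel coil, a lower multiband factor and blipped-CAIPI shifts, with leakage-suppressing reconstruction such as split slice-GRAPPA. The spheres should be checked against the new aliasing pattern, and a single-band pilot can confirm that the crossed responses disappear.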